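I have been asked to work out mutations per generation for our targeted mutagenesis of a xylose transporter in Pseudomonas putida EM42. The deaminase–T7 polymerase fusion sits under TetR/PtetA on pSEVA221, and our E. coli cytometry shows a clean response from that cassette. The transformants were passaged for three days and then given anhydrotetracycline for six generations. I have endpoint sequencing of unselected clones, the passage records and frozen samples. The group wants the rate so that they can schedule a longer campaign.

Dividing by six assumes that mutagenesis began with the inducer, and my only support for that comes from E. coli. In an EM42 background, this cassette can be almost fully on without inducer, despite the low copy number. I should expect about 1-fold induction. Three days of uncounted mutagenesis would greatly inflate my rate.

The evidence for this is narrow, and labs report mixed results. Some cassettes with the same name do switch in P. putida, so I need to test ours.

I will put GFP in our exact cassette and backbone, then run cytometry in both hosts at zero, one and two hours, with and without 0.5 µM anhydrotetracycline. Empty-vector cells will define background. From the medians, I will calculate (induced − empty)/(uninduced − empty).

If the peaks are bright and overlapping, with a ratio near one, I will count generations from transformation, including colony growth. I will also sequence the frozen pre-induction sample, since I cannot call it unmutated. Continuous expression would suit the campaign, but timed pulses would need a different or retuned regulator.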